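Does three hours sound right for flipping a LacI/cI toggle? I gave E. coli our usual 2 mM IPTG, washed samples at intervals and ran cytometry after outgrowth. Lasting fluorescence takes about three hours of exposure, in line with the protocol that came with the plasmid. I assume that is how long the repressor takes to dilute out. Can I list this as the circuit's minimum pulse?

You can list it as the minimum at 2 mM. Agreement with a protocol at the same dose does not establish that dilution sets the limit. A concentration that works when left in the culture may switch cells slowly, and five times as much can bring hours down to roughly half an hour. Faster, fuller repressor inactivation is the likely reason, though that explanation is unconfirmed and your strain needs its own test.

Try 2, 5, 10 and 20 mM, each for 15, 30, 60 and 180 minutes. Keep going if 5 mM fails, because a modest increase can miss the threshold. Confirm that the cells grow normally.

After two washes and several doublings without IPTG, count cells above a gate set on an uninduced culture. A pulsed construct missing the feedback repressor should be dark by then. Otherwise, you may be seeing carryover or leftover reporter.

Refine around the shortest pulse that gives the fraction you need, raising the dose until it stops helping or harms growth. List that time with its concentration, switched fraction and time since washout.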